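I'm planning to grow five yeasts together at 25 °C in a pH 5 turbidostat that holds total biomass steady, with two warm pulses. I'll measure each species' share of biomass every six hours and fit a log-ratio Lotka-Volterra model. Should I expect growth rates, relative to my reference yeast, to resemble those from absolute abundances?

Your fit assigns the total a fixed value, and a mistaken fixed value distorts whatever is left adjustable. In brain imaging, for instance, giving confidence no place in a regression can inflate the activity credited to an option's value.

In mouse gut communities, the warning comes when totals divided by their mean have a variance around 1 or more. Growth rates from the two fits can then disagree completely, probably by soaking up the neglected variation. Interactions, the only terms multiplied by load, survive fairly well, and perturbation effects survive best.

But that requires the total to move, and your turbidostat keeps it still. Shares are simply absolute abundances in different units, so there is no neglected variation to drive the fits apart. Expect reasonable agreement, and run your log-ratio fit as planned, reporting coefficients as differences from the reference.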